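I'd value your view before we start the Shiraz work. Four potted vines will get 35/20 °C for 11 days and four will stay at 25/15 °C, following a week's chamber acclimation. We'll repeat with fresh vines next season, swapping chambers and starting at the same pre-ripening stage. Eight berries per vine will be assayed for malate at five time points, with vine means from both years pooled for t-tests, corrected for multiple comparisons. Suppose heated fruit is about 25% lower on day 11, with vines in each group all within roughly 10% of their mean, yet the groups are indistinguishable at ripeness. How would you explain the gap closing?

Your assay reports the malate remaining, which is the balance of everything made and consumed so far. That pool peaks around veraison and then falls towards a low level, so two groups can differ along the way and finish together.

I did consider whether pooling seasons could distort this. If heat worked in only one year, a 25% average reduction would need about 50% in that year, splitting the heated vines into two clusters. Having every vine within roughly 10% of its group mean excludes that, and swapping chambers covers a chamber bias. Opposite effects cancelling at ripeness are unlikely, and plotting the years separately would show them.

If you express malate per gram, faster berry swelling could mimic loss without any extra consumption. That would require heated berries about a third heavier, which is unlikely and easily checked from their weights.

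The likeliest explanation is that heat brought the malate decline forward, through faster consumption and perhaps earlier ripening. Once heating stopped and that pool ran low, net loss slowed, while the controls continued down to a similar level. You needn't invoke resynthesis in the heated fruit. I'd report a real but transient effect, with a confidence interval showing how much difference could remain at ripeness.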